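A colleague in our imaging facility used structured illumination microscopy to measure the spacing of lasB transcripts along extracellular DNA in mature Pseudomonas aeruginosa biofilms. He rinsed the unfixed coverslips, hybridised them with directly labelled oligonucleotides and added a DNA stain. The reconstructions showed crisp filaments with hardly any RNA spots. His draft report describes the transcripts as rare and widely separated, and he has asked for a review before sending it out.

A spot forms only where probes can pair with RNA, and on these filaments the associated DNA prevents most pairing. Better resolution cannot overcome that. He should repeat the staining after 30 minutes at 37°C in RNase-free DNase I, trying 0, 0.02, 0.05 and 0.1 mg/mL, since his probe format needs its own check. The right amount is the least that brings out spots while the filaments remain continuous, with equally digested scrambled-probe controls staying dark. Any spacing he then reports applies to the transcripts exposed at that dose.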